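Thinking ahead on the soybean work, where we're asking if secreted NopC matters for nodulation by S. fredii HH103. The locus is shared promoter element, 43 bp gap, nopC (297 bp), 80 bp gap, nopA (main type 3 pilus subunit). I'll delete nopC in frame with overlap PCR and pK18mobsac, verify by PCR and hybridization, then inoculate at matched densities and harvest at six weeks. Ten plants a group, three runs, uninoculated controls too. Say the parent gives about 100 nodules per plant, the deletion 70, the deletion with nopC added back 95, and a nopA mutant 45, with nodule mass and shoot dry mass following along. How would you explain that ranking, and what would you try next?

Your deletion could differ from the parent in nopA expression as well as NopC, since the genes share a promoter. However, an in-frame, unmarked deletion preserves that promoter and the 80 bp gap containing nopA's ribosome-binding site, so substantial polarity is unlikely. Your add-back also tests this: nopC supplied elsewhere would not repair damaged nopA expression, yet it recovers 25 of the 30 lost nodules. Provided the construct excludes nopA, polarity or a secondary mutation could explain little of the deficit. The remaining 95 versus 100 could easily be noise or vector burden.

Complementation cannot tell you where NopC acts, though. If it helps the apparatus work, deleting it could reduce delivery of other effectors. The milder phenotype compared with nopA argues against complete secretion failure, but leaves a partial defect possible.

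I would read the ranking as showing that NopC promotes nodulation and the resulting plant growth in this cultivar. The nopA mutant does worse because it loses delivery of the whole effector set, while still nodulating through Nod factor signalling. NopC is therefore most likely one of several beneficial effectors, although their effects need not be additive.

Next, I would compare genistein-induced supernatants from all four strains for NopA, NopL and NopP, with a cytoplasmic lysis marker. Normal secretion in the deletion would support a direct effector role. Then test NopC–Cya translocation in parent and secretion-deficient backgrounds, and make a nopC nopA double mutant, which should resemble nopA alone if NopC's benefit requires secretion.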